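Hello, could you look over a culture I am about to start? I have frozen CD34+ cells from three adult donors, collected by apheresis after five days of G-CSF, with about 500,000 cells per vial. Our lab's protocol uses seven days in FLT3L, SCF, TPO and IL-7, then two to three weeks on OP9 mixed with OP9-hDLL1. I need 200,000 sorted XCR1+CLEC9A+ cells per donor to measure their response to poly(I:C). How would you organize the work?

Keep your protocol, including both the cytokine expansion and the OP9/OP9-hDLL1 feeders. The time to reconsider them is when progenitors come from non-mobilized adult blood. Such cells can stall without feeders and yield little on OP9 lines alone, so they are better placed straight onto irradiated human marrow mesenchymal stromal cells mixed 3:1 with OP9-hDLL1. Your donors received G-CSF, which makes these mobilized progenitors, one of the sources your kind of protocol was designed for.

1. Begin with a small pilot. Labs have had mixed results with these cultures, so check the yield in your own hands.
2. Thaw one vial, assess viability and CD34 purity, and record the live number seeded.
3. Expand the cells for seven days at your protocol's cytokine doses. Count them again to obtain the expansion factor.
4. Seed OP9 and OP9-hDLL1 a day before transfer, at your established ratio and density.
5. Move the expanded cells onto the feeders in your differentiation medium, noting how many go into each well. Feed on the normal schedule.
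6. Harvest replicate wells on days 14, 18 and 21 of coculture. Count live human XCR1+CLEC9A+ cells and pick the best day. CD141 is not sufficient, because CD14+ monocytic cells can also stain brightly.
7. Do a trial sort and measure the fraction of gated cells you recover.
8. Multiply the expansion factor by gated cells per replated cell to get yield per starting progenitor. The input you need is 200,000 ÷ (that yield × sorting recovery). Allow a margin for donor differences.
9. Run all three donors, scaling up with extra wells at the same density.
10. Sort before stimulating, since cDC2-like cells in the culture could contribute to the response. Divide each donor's purified cells between poly(I:C) and vehicle, and compare them within donor.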